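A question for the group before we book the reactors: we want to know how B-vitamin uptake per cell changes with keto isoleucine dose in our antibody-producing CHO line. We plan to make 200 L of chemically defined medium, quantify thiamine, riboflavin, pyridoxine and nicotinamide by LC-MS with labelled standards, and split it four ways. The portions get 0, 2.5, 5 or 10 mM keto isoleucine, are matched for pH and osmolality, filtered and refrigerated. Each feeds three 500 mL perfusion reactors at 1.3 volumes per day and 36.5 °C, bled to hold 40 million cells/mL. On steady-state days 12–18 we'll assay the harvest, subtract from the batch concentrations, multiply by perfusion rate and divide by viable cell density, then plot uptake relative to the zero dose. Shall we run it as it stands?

The calculation counts everything missing from the harvest as uptake, so I need to know where else a vitamin could go. The bleed removes some, but at essentially the harvest concentration, so the balance holds if 1.3 volumes per day is the total feed. Residence time is about 18 hours, which makes start-up carryover negligible by day 12. Cell density, pH and osmolality are matched, and labelled standards should handle any ion suppression from the keto acid.

What about the starting concentrations? They are measured before keto isoleucine is added, and the medium then spends up to 18 days or more in the cold before passing through a warm reactor. A loss common to all portions would distort the ratios, though it could not create a dose trend. A loss that depends on dose could, and I can see a route to one. Keto isoleucine is an alpha-keto acid, the class of compound that thiamine's thiazolium ring reacts with, slowly even without an enzyme. At millimolar doses it will be in large excess over a typically micromolar vitamin. Keto acids also scavenge peroxide, so it might instead protect vitamins from oxidation.

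I don't know whether either effect is large enough to matter here. But either would look like a dose-dependent change in uptake, all three replicates would agree, and the zero dose would not reveal it. I am therefore confident that the single batch assay is an inadequate baseline, and the remedy costs little beside twelve perfusion runs.

I would book the reactors but amend the measurements. We should assay each portion at the reactor inlet on days 12 to 18 and use those values as the baseline. We should also hold cell-free samples of each aged feed for 18 hours at 36.5 °C, under reactor lighting and gassing, and correct uptake for any loss there.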